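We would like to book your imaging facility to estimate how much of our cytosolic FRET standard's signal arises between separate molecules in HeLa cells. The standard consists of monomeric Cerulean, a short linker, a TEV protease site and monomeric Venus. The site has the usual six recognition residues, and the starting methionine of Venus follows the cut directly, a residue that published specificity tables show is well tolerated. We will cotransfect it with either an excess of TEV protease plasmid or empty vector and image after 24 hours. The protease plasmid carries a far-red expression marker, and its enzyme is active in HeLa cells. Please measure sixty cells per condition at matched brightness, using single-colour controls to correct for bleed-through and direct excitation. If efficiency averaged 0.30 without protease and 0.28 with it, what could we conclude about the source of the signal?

Reading the residual 0.28 as transfer between molecules would assign over nine tenths of the signal to that source. Is this physically plausible? Cerulean and Venus transfer efficiently only within about 5 nm. At a cytosolic concentration of 10 micromolar, molecules are typically tens of nanometres apart, and random encounters give an efficiency below 0.01. Reaching 0.28 would take over half a millimolar, far beyond ordinary expression. Association could bring them closer, but both proteins are monomeric variants.

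Optical error is also a poor explanation. Single-colour controls address bleed-through and direct excitation, matched brightness keeps expression broadly comparable, and sixty cells per condition should make sampling error small beside 0.28. The far-red marker identifies cells that received the protease plasmid.

None of this establishes that the standard was cut. Tolerance of methionine describes the residue's fit in the enzyme, generally in an accessible substrate. TEV protease must also hold the site extended in its cleft, and here the site is squeezed between a short linker and Venus, with only a few residues before the folded barrel. Access could be poor. Extra plasmid and activity against other substrates do not guarantee that cutting keeps pace with continuous synthesis of this one.

If only about 7 percent of the standard were cleaved, purely intramolecular transfer would fall from 0.30 to 0.28. The observed numbers would then arise with no intermolecular contribution at all, and the intended interpretation would be almost exactly backwards. Poor cleavage is much the likelier reading, although crowding at the site is only a suspected cause.

The result alone would therefore give no estimate of the intermolecular share, and would most probably indicate a failed cleavage control. The booking should wait for an anti-GFP immunoblot of cotransfected cells showing nearly complete conversion of the roughly 55 kDa fusion to single fluorescent proteins. If the fusion persists, separately expressed Cerulean and Venus, imaged at matched acceptor levels, should replace the protease condition, and their efficiency is expected to be close to zero.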